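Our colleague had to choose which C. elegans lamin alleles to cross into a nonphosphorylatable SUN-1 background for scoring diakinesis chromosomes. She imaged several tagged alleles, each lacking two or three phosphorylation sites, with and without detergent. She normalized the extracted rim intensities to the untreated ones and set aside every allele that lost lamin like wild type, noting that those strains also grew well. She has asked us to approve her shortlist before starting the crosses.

The shortlist should wait, because it may omit informative alleles. With only a few sites missing, phosphorylation elsewhere may keep lamin extractable even though its shift away from the rim is defective. Good growth is no reassurance, as worms lacking all eight sites are viable.

Her untreated images have served only as a denominator, but they contain the missing measurement. She should select equatorial slices of mitotic and crescent-shaped transition-zone nuclei, avoiding projections and confirming that interior signal exceeds background. Mean intensities then give each nucleus a ratio, Q = (rim − background)/(interior − background). Dividing average transition-zone Q by average mitotic Q gives one value, D, for each gonad. Those values should be tested directly against wild type, whose D should lie below 1.

Any allele with D raised toward 1 belongs among the crosses, even with normal extraction. Alleles that also resist detergent are strongly impaired. Those normal in both assays can wait for testing in larger site combinations. The ratio has limited validation and no accepted threshold, so she should use gonad-to-gonad variance to judge whether more imaging is needed.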